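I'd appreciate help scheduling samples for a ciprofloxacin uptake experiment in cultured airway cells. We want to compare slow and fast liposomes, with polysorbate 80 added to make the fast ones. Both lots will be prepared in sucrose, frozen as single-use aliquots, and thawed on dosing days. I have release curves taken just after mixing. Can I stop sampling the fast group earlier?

Sampling times normally come from those fresh curves, but freezing will invalidate them. Expect polysorbate 80 to produce lipid clumps, even in sucrose. Switching to polysorbate 20 or Brij 30 avoids that, yet mostly buys an initial burst. The enclosed drug crystallizes, so both groups would have tails running at roughly half the unfrozen speed.

For a true rate comparison, keep both lots unfrozen and give one 0.2–0.4% polysorbate 20 in hypotonic medium. Otherwise, change surfactant, remeasure release from thawed aliquots, add an immediate sample, and follow both groups equally long.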